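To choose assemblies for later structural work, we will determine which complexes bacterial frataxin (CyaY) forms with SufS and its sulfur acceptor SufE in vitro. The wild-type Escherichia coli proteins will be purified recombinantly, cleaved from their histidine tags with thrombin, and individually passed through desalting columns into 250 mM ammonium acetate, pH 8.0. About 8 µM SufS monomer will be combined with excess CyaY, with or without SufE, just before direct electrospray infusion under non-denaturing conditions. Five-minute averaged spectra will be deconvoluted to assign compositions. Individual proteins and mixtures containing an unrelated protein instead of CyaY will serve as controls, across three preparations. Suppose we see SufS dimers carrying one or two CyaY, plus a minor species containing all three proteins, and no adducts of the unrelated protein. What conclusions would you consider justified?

Let's follow a SufS dimer from the column to the detector. It first waits in 250 mM ammonium acetate at pH 8, a mild environment at a reasonable ionic strength. It then meets its partners just before infusion. Could it be measured before binding has settled? At micromolar concentrations, ordinary protein association takes seconds or less, so it would need an unusually slow rearrangement to mislead us over five minutes. Even then we would be missing complexes, and those we saw would still count.

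Next it enters a shrinking droplet, crowded with excess CyaY. Neighbours can dry onto it, producing one or two adducts without any affinity in solution. To explain our result, though, this would have to happen readily with CyaY and undetectably with the unrelated protein. Provided that control is of similar size and concentration, chance trapping is an unlikely explanation, including for the minor species. Weak contacts may also break on entering the vacuum, so we shouldn't read peak heights as exact solution populations.

Finally, what state is our dimer in? We have supplied no cysteine or iron, so we are looking at resting proteins. That suits a question about which assemblies can form, and the intact masses let us check that SufS has kept its pyridoxal phosphate. CyaY and SufE, at roughly 12 and 16 kDa, are easily distinguished.

We can therefore conclude that CyaY binds the SufS dimer directly in vitro, without needing SufE, at one or two copies per dimer, and that an assembly containing all three proteins can form. We haven't shown that CyaY and SufE touch or share a SufS subunit, nor established a role in sulfur transfer or in cells. We would take the SufS dimer with two CyaY forward first, keeping CyaY in excess, and titrate SufE to enrich the three-protein species as a second target.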